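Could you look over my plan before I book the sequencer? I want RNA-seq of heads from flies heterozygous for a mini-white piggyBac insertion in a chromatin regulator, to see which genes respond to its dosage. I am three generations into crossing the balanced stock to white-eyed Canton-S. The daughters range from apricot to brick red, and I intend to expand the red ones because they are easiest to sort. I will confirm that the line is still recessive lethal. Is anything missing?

Keep the apricot flies. You may have two insertions separating, and yours could be the paler one. Both could be recessive lethal. Start a line from each shade, let the founders lay, and run PCR with one primer in piggyBac and one in your gene. Backcross positives until one pigmented shade remains, then genotype again before sequencing. Read counts cannot replace this, because a wrong line can overexpress the target by roughly a third and real heterozygotes may lose just a quarter. That pattern is known from only one stock, so trust your junction band over any colour.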